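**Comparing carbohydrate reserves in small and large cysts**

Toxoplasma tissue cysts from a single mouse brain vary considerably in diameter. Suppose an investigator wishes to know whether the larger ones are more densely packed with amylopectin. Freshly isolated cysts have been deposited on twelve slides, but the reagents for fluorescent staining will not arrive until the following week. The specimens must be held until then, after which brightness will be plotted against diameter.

Most workers would reach for a jar of methanol at −20 °C, reasoning that alcohol keeps polysaccharides from dissolving. That precaution belongs to soluble glycogen. Amylopectin forms water-insoluble granules, and cysts fixed and held in methanol fluoresce less strongly after periodic acid–Schiff staining. Broad trends persist, but pixels slip into lower intensity classes and reserves are understated.

The appropriate treatment is 30 minutes in 4% paraformaldehyde in phosphate-buffered saline (PBS), followed by storage in PBS at 4 °C. All twelve slides should be handled alike.

When the reagents arrive, rinse three times in tap water, oxidize in 0.5% periodic acid for 5 minutes, and apply 1:10 Schiff reagent for 10 minutes in the dark. After ten rinses, record each cyst's central plane in the red channel at a common exposure below saturation. Express each intensity class as a fraction of that cyst's pixels, so that different sizes can be compared.

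The methanol effect has been neither quantified nor explained. Shelf life in PBS is also unknown, and can be checked by holding sister slides for different periods.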